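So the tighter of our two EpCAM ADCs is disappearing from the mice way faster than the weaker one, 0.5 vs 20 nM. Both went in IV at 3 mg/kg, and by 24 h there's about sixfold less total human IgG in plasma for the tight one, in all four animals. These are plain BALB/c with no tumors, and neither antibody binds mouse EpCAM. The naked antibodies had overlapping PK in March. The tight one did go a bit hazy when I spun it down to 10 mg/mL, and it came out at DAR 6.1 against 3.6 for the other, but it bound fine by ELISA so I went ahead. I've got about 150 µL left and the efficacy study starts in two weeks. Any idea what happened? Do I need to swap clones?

You probably don't need to swap clones. The likely culprit is that batch: DAR 6.1 makes an ADC more hydrophobic and speeds liver clearance, and the haze suggests aggregation, which does the same. With matching naked PK and no mouse target, affinity is an unlikely explanation. ELISA can look fine despite both problems.

Use the remaining 150 µL for diagnosis. Spin it, remeasure the concentration in case precipitation left you underdosing, and run SEC and HIC beside the good ADC.

Start a new conjugation now, aiming for DAR 3.5 to 4. Assuming cysteine chemistry, recheck the antibody concentration and try small reactions with about 1.8, 2.2 and 2.6 equivalents of TCEP, keeping cosolvent at or below 10%. Scale up the best, remove free drug, and require at least 95% monomer. Keep it at 1 to 3 mg/mL, for example in 20 mM histidine, pH 6, with 6% sucrose and 0.02% polysorbate 20. A 20 g mouse needs only 100 µL at 0.6 mg/mL, so skip the hard concentration step.

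Next week, compare both ADCs in three mice each, bleeding at about 10 minutes, 24 hours and 72 hours. The first bleed separates underdosing from clearance. If they match, go ahead. If a clean, DAR-matched batch still clears quickly, try DAR 2 or a more hydrophilic linker on both before abandoning the clone.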